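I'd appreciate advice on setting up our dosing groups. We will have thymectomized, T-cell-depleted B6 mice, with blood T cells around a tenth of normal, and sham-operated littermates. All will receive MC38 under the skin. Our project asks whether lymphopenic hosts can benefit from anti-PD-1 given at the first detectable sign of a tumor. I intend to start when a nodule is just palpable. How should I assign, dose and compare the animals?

Your question concerns early treatment, which makes just-palpable tumors the right starting point. At that size, MC38 can respond to anti-PD-1 despite severe lymphopenia. This misleads people who extend the result to advanced disease, where a deficit can appear after chemoradiotherapy. For you, an early response would answer the very question you asked.

Palpate daily, using one enrollment criterion for both hosts. As each mouse qualifies, randomize it within its host group to anti-PD-1 or isotype. A reasonable schedule is three intraperitoneal doses of 10 mg/kg, three days apart. Keep the implantation site constant and have someone blinded to the groups measure the tumors.

Estimate the benefit against isotype in each host, then test the host × treatment × time interaction. Give its confidence interval, since a nonsignificant difference alone does not establish equal benefit.

Any later claim about larger tumors would need your own size pilot, including 100–200 mm³, because labs get different responses there. For this project, go ahead with antibody alone at first palpation and report the findings as applying to early treatment.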